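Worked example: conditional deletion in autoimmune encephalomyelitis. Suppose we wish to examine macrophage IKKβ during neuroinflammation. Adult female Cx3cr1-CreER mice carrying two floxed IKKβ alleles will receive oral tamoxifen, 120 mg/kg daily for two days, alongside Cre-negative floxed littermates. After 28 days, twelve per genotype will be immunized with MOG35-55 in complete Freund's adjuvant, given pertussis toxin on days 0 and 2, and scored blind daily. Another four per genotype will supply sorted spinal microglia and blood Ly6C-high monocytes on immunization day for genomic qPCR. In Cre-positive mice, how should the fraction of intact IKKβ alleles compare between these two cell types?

Tamoxifen activates CreER for several days in cells expressing Cx3cr1, which include microglia and some monocytes and their precursors. Deletion is permanent, so what remains four weeks later depends on how each population is replaced.

Could deleted monocytes still be circulating and blur the comparison? They would have to be long-lived or continually supplied by recombined stem cells. However, Ly6C-high monocytes have a blood half-life of roughly a day, and the haematopoietic stem cells that replenish them express essentially no Cx3cr1. Even allowing a week for tamoxifen to clear, there are three weeks left for many rounds of replacement. Microglia live for months or longer and renew locally, so they retain the deletion.

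With each cell type normalized to its Cre-negative counterpart, the intact IKKβ fraction should therefore be much lower in microglia, at a level set by the efficiency of the two doses, and close to 100% in Ly6C-high monocytes.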